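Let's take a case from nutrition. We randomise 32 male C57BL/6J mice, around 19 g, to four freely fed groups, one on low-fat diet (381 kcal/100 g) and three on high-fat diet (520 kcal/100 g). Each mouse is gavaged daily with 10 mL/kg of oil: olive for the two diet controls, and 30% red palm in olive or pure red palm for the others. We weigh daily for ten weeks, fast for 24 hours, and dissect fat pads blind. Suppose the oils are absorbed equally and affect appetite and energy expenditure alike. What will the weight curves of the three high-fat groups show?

If these curves ended up misleading you while the controls looked fine, I would first suspect the calories in the syringe. A 19 g mouse receives 0.19 mL of oil, roughly 1.6 kcal, or around 15% of its daily energy. That is substantial, but olive and red palm oil have almost the same energy density, and all three high-fat groups get the same volume per kilogram. For the oil's share to differ much, their food intake would have to diverge, which your assumptions exclude. It does mean that the low-fat group consumes more fat than its pellets suggest, but that leaves the high-fat comparison intact.

Working further back, the olive controls could not reveal a delivery problem peculiar to red palm oil, which can be semi-solid at room temperature. Consistent underdosing might then resemble protection against weight gain. However, even losing a tenth of each dose would remove only about 1.5% of daily energy, which freely fed mice would partly replace, and a blocked needle would be obvious. Gently warming and mixing all the oils alike takes care of this.

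I would expect the three high-fat curves to rise together and overlap within ordinary variation, with no ordering by red palm dose. All three will probably climb above the low-fat curve over the ten weeks, and all will drop similarly if you include the weight after the final fast. With equal energy absorbed and expended, the type of oil gives them no reason to separate.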